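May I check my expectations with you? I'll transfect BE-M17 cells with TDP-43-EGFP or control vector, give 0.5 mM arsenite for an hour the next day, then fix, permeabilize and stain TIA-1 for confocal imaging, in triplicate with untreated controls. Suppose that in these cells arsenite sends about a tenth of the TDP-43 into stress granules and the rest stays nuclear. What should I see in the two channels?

You should see bright green nuclei plus smaller cytoplasmic green puncta that coincide with TIA-1 granules after arsenite. In the TIA-1 channel, most treated cells should have distinct cytoplasmic granules, whether transfected or not, with some nuclear staining remaining.

Would a tenth be enough to see? I think so, because the granules occupy a small volume. If they total roughly a few percent of the nuclear volume, that tenth is locally about as concentrated as the nuclear pool, or more so. Even much bulkier granules should stand out against the dim cytoplasm. The nucleus loses only about 10% of its signal, which you are unlikely to notice given the variation in expression between cells.

Untreated cells should show mainly nuclear TDP-43-EGFP, with TIA-1 nuclear and diffusely cytoplasmic, although the odd very high expresser may have spontaneous puncta. Vector controls should form TIA-1 granules with arsenite too, and if that vector expresses EGFP alone, the green should stay diffuse throughout the cell.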